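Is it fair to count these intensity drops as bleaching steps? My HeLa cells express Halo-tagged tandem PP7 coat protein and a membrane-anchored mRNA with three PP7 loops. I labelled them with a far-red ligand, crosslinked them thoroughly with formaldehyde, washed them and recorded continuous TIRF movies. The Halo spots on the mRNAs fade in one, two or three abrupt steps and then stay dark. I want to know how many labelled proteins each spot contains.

Yes, count them as usual. In live cells, a vanishing PP7 signal usually means that the protein has left, because visits last only seconds and the loop is then refilled. Your cells are crosslinked and washed, so the proteins cannot exchange, and permanent downward steps are bleaching.

Subtract the local background, fit steps to each trace and count the drops, checking their sizes against spots with a single step. Report the count as labelled proteins retained at fixation. It is a lower bound on the total, since some HaloTags carry no working dye.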